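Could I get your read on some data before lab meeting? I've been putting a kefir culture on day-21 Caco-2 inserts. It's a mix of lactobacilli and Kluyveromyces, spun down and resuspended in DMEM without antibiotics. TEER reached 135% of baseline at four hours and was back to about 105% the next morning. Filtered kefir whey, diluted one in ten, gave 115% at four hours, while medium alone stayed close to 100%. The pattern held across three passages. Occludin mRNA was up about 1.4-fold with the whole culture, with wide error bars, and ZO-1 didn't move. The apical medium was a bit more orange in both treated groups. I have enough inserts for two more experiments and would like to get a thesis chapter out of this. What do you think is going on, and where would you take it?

I wouldn't read the 135% as tightening yet. Live yeast can raise Caco-2 TEER nonspecifically for about six hours, even while junctions loosen, possibly by settling on the monolayer. Your Kluyveromyces may do the same. The whey is cell-free, so its rise could be a real response to products such as lactate and acetate. The orange medium makes acidity a rival in both groups, since pH alters junctional ion conductance. Your flat medium control argues against cooling, provided it was read interleaved with the others. I wouldn't lean on the occludin result.

Use the first experiment to separate these explanations, with at least three inserts per group:

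- Run medium alone, whole culture and the yeast alone at a matched count.
- Acidify medium with HCl to the culture's four-hour pH to test acidity.
- Condition DMEM with the culture for four hours, filter it and restore the pH to test soluble products, since diluted whey isn't dose matched.
- Add lactate and acetate at measured concentrations and control pH to see whether they suffice.
- Include lactobacilli alone and heat-killed culture, if inserts allow, to test the bacteria and surface components.

Make flux your main readout wherever yeast are present. Add 1 mg/mL Lucifer Yellow apically at dosing and read basal fluorescence at the start and hourly for eight hours. Less accumulation than in controls supports tightening, and more means leakage.

Work out the pH matching beforehand in ordinary plates in the CO2 incubator, since bicarbonate will shift it. Read TEER warm at 0, 2, 4, 8 and 24 hours, including a cell-free insert with culture. Record pH and viable counts too, because the overnight fade could reflect overgrowth.

Spend the second experiment on protection. Pretreat for four hours with medium, whole culture or the best fraction, wash, then challenge briefly with about 2 mM EGTA in calcium-free buffer. Follow recovery in normal medium by TEER and 4 kDa FITC-dextran, keeping unchallenged controls and trusting dextran where yeast may remain. Afterwards, stain those membranes for occludin and ZO-1, since junctions can reorganise without changes in mRNA. If acid alone explained the rise, make it your comparator.

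At lab meeting, call it a reproducible, transient TEER increase, partly reproduced by whey, with tightening still unconfirmed. An active fraction plus protection would make a reasonable chapter, especially if you can spread the key comparison over three passages.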